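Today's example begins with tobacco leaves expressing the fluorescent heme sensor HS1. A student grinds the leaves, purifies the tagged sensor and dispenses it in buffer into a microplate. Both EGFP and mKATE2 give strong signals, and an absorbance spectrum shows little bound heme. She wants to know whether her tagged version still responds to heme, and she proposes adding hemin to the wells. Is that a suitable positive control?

She should go ahead and titrate with hemin. She adds increasing amounts from a fresh stock, keeps the solvent equal across wells, subtracts blanks and divides EGFP by mKATE2. Heme quenches EGFP, so a working sensor gives a ratio that falls and then levels off.

When would we distrust this control? We would do so if she were soaking leaf discs. Without surfactant, a hemin bath can leave even a cytosolic sensor unmoved, probably because little gets in. Labs differ on this, so check it in your own tissue. In leaves, you would raise labile heme with 5-aminolevulinic acid and lower it with gabaculine, reading the cytosol, plastids or mitochondria, since nuclei barely respond.

But her protein is in solution. No cuticle, wall or membrane separates it from the hemin, and the well contains no biosynthetic pathway for those two compounds to act on. Direct addition is the right test. If her curve stays flat, she has good reason to examine the protein and the hemin stock.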